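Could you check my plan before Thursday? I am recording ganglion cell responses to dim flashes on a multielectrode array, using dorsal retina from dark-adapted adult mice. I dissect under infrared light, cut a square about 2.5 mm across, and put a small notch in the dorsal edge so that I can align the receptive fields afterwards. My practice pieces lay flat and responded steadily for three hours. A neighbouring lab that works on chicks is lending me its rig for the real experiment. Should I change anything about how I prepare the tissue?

Keep your square and your notch. The outline becomes a concern in chick retina, and plausibly in other birds, where corners and small injuries tend to start spreading depression. This wave of depolarisation can suppress responses across a whole piece, which is why your neighbours may round their pieces and sketch the orientation. Your tissue comes from mice, and mouse retina does not normally need that precaution. Borrowing the rig does not change this, and extra trimming would only cost you tissue and a useful landmark.

Proceed as you practised.

1. Dark-adapt the animal and dissect under infrared light in your usual oxygenated medium.
2. Mark the dorsal side of the eye before you lose the landmarks. Open it, and remove the lens and vitreous. Be thorough, because leftover vitreous keeps the cells away from the electrodes.
3. Separate the retina from the pigment epithelium, handling it only at the margin.
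4. Cut your 2.5 mm square from flat, undamaged dorsal retina. Make the notch small enough to lie outside the recording area.
5. Transfer the piece in fluid and position it ganglion-cell-side down. Secure it as you did in practice, without letting it dry.
6. Record where the notch lies relative to the electrode grid, allowing for any mirror reversal in the optics.
7. Perfuse with your normal warmed, oxygenated mouse medium, and allow about 30 minutes for the tissue to settle. Make sure that the lines have been flushed of the other lab's solutions.
8. Present a reference flash at the start, and repeat it between stimulus blocks to confirm that responses remain stable across the array.

Since your flashes are dim, measure the light intensity at the chamber and check the borrowed rig for stray light before you begin. Your preparation itself can stay as it is.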